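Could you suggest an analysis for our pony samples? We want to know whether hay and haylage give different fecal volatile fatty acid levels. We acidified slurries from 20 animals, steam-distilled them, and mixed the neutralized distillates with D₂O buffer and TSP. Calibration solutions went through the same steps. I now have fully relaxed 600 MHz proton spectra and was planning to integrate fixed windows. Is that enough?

Go ahead and integrate your fixed windows, reading each acid's ratio to TSP against the standards you distilled. That calibration matters most because the acids do not all distill with the same recovery.

Window integration becomes misleading when fecal water or a methanol–chloroform extract retains broad background at 1–5 ppm, probably from large molecules. Such samples call for ultrafiltration or a baseline subtraction matched to filtered aliquots. You measured distillates, however, and proteins and polysaccharides remain in the boiling flask. You need neither extra step.

My plan would be as follows.

1. Phase the spectra, reference them to TSP, and apply your ordinary baseline routine.
2. Select one resolved resonance per acid, making sure that it stays inside its window in every spectrum.
3. Fit area ratio against starting concentration for the standards, and read off the samples.
4. Account for slurry dilution and express the results per gram of feces.
5. Compare hay with haylage, treating each pony as one replicate, and report the differences with confidence intervals.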